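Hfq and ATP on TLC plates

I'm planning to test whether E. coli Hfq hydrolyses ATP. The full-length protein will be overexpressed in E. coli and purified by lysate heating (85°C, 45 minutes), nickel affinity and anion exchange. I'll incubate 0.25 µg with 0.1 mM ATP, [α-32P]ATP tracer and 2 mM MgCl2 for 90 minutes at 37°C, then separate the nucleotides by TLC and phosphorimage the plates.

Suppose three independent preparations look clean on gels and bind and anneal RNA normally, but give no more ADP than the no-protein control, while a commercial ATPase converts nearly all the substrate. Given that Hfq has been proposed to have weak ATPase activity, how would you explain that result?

Following the protein first, the obvious place to lose an activity is the 45 minutes at 85°C. That would destroy most E. coli enzymes, but the Hfq hexamer is exceptionally heat stable, and its C-terminal tails are already largely disordered. Your preparations also bind and anneal RNA normally. This doesn't strictly prove that a catalytic site survived, but heat would have to destroy that site almost completely while sparing the small fold that forms it and both RNA functions. That is unlikely, particularly as Hfq has no canonical ATPase domain. What the heating and two columns will remove efficiently is host ATPases, traces of which can give a clean-looking protein weak activity.

Following the label, the α-phosphate stays with ADP after hydrolysis, so you are watching the right product, and your commercial enzyme shows that the assay detects it. Cleavage to AMP would give another labelled spot. Hfq can bind adenine nucleotides, but 0.25 µg is only about 4 pmol of hexamer, against 2,000 pmol of ATP in an assumed 20 µl reaction. It could hold only around 1% of the nucleotide, and noncovalently bound ADP should largely be released on the plate.

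That leaves sensitivity, which near-complete conversion by the control doesn't establish. If you can see 1–2% conversion above background, you would detect roughly five to ten turnovers per hexamer in 90 minutes, or about 0.1 per minute. Even one turnover per minute would convert nearly a fifth of the substrate, so only an extremely slow activity could hide.

The likeliest explanation is that Hfq has no appreciable intrinsic ATPase activity under these conditions, and that the proposed weak activity came from a co-purifying enzyme that your procedure removes or inactivates. Your result wouldn't identify that contaminant or exclude ATP binding. I would report it as no detectable hydrolysis, with an upper limit calculated from your actual volume and background.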